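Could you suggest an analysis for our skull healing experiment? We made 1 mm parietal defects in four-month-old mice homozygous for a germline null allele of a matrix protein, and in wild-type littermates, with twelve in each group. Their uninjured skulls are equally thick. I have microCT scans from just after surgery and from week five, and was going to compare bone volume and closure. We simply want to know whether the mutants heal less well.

Your allele is a germline null, so the protein is missing from every tissue repairing the hole. Pooled scans can hide an effect when deletion spares a major contributor, as SMA-CreERT2 spares most of the bone-rich dural side. That calls for tracing each surface separately, but your mice have no spared compartment.

Go ahead with microCT. Apply one region size and threshold to coded scans, subtract each animal's postoperative bone volume from its final value, and compare genotypes with Welch's t-test. Report the confidence interval, with closure as a supporting outcome.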